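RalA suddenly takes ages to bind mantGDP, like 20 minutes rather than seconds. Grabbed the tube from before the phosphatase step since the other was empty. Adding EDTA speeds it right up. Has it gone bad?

Your RalA is almost certainly fine. The tube from before the phosphatase step still has nucleotide bound, mostly GDP, so mantGDP has to wait for that to leave. EDTA removes the magnesium holding it in, and the speed-up is just what healthy protein does.

What to do next depends on the experiment:

- If you just need mantGDP-loaded RalA, use this tube. Incubate with a 20-fold excess of mantGDP and EDTA about 5 mM above the magnesium concentration for 20 to 30 minutes at room temperature, in the dark. Add magnesium chloride to 10 mM above the EDTA, then desalt into magnesium-containing buffer.

- If you need association rates, repeat the phosphatase treatment, confirm that the GDP is gone by HPLC if available, and remove the enzyme so it cannot degrade your probe. Binding should take seconds again in magnesium buffer. EDTA is no shortcut here, because it changes the binding kinetics and leaves GDP competing.

- If you are testing a GEF, use the protein as it is, with magnesium and excess mantGDP. The slow trace is your unstimulated baseline.

Before using up this tube, set aside enough for another nucleotide-free batch, and snap-freeze that batch in single-use aliquots, since the empty protein is much less stable.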